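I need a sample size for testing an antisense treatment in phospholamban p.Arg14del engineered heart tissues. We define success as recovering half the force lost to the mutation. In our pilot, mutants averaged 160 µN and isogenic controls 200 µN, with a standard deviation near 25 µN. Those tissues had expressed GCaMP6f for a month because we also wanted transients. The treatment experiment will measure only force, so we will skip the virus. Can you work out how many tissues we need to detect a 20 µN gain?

A quick calculation around 20 µN could set the success threshold far too low. GCaMP6f buffers Ca²⁺ throughout culture and can strengthen these mutants while slightly weakening controls. Your pilot may therefore describe partly treated disease, and the gap without virus could be twice as large or more. That magnitude rests on one patient background, so measure it before resetting the target.

First, run untransduced, empty-vector and sensor arms in both lines, starting at eight tissues each and repeating across batches. Match viral dose, age, pacing and bath Ca²⁺.

Set the target gain Δ to half the untransduced control-minus-mutant difference, and take σ from untransduced mutants. For 80% power at two-sided 5% significance, you need roughly n = 16σ²/Δ² per group, before allowing for batch structure and losses.

To judge whether the pilot is reusable, compute R = mean mutant force / mean control force per arm, then I = R(sensor) / R(empty vector). Values above one suggest masking. Reuse it only if the batch-adjusted interaction interval on log force excludes meaningful distortion and empty vector behaves like untransduced tissue.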